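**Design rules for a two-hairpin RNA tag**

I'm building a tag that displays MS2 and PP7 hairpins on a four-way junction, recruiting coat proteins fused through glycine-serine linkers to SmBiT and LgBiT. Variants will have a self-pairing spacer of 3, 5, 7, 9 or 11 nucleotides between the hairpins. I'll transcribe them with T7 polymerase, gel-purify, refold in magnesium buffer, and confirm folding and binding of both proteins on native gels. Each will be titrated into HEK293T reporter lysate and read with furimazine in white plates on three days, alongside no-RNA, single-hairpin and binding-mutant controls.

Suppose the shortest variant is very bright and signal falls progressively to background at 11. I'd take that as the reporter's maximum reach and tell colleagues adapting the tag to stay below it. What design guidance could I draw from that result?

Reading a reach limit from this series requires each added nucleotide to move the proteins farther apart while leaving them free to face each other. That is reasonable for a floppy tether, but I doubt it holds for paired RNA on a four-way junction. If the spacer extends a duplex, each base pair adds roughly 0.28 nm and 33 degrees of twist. How many pairs does this series add? A self-pairing spacer supplies both strands, so eight extra nucleotides make about four pairs, or roughly 1 nm and 130 degrees. That is little distance but approaches a half turn, so the coat proteins may simply face apart at 11. Their attachment points could swing several nanometres, which glycine-serine linkers need not bridge, while the native gels would look normal.

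The smallest useful check is to bring the hairpins round again. Spacers of 21 and 25 nucleotides add about nine and eleven pairs, roughly 300 and 360 degrees, although junction geometry makes both approximate. Even partial recovery would disprove a limit at 11, since distance alone predicts continued decline. If both stay dark despite folding and binding properly, a reach limit becomes more credible.

I would test those two beside 3 and 11 at matched RNA amounts. Meanwhile, I would tell colleagues only that 3 was the best spacer tested.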